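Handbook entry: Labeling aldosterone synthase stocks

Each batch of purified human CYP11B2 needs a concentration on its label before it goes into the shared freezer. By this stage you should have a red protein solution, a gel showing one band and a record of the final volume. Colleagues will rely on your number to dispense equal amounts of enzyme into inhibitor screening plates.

1. Do not label tubes from a CO difference spectrum alone. Dithionite reduces CYP11B2 incompletely, and the ferric remainder cannot bind CO, so it goes uncounted.
2. Dilute a sample to about 1 µM and scan against matched buffer. Absolute spectra reveal species that subtraction hides.
3. Add 400 µM 11-deoxycorticosterone, without dithionite. Confirm that the peak moves to about 392 nm and that extra steroid changes nothing, because the calculation assumes high-spin heme.
4. Calculate stock concentration in µM as A393 × dilution factor / 0.096 for a 1 cm path. This avoids reduction altogether. The coefficient is a general P450 value and inactive heme can contribute, so insist on pure protein and a clean shift.
5. For a cross-check, give a fresh sample 5 mM Cymal-5 instead of steroid, then dithionite and CO. This detergent permits full conversion of wild-type CYP11B1 but still needs testing with CYP11B2.
6. Accept that CO result only if the absolute spectrum peaks near 448 nm without residual 392 or 420 nm features. Otherwise, label tubes using step 4.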